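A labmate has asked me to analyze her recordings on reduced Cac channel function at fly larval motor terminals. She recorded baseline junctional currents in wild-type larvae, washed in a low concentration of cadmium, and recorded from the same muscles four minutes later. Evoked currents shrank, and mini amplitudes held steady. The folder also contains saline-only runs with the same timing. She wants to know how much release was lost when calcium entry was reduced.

The four-minute exposure is what matters here. Had she used cac RNAi throughout development, I would measure partners such as Rbp, because prolonged knockdown can lower their expression too. A few minutes of channel block in wild-type animals leaves essentially no time for that, so I don't need those assays.

I'll do the ordinary paired analysis. I'll divide evoked amplitude by mini amplitude to estimate quantal content, take each larva's after-to-before ratio, and compare with the saline runs. Then I'll report the reduction, with its confidence interval, as the effect of the block.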